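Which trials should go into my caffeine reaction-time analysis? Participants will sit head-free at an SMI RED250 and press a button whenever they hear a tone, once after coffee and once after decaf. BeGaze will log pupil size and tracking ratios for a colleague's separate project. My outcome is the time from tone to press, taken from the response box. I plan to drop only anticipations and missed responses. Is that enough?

Yes. Extra screening matters when the outcome comes from the eye signal. In head-free RED250 recordings, BeGaze labels long signal gaps as blinks without lowering its tracking ratio, so apparently well-tracked trials can lack much of their pupil and gaze data.

Your tones are heard and your times come from a response box, so a gap in the eye recording removes nothing you measure. Excluding trials for long blinks would only discard good responses. Drop the anticipations and misses, and compare coffee with decaf as planned.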